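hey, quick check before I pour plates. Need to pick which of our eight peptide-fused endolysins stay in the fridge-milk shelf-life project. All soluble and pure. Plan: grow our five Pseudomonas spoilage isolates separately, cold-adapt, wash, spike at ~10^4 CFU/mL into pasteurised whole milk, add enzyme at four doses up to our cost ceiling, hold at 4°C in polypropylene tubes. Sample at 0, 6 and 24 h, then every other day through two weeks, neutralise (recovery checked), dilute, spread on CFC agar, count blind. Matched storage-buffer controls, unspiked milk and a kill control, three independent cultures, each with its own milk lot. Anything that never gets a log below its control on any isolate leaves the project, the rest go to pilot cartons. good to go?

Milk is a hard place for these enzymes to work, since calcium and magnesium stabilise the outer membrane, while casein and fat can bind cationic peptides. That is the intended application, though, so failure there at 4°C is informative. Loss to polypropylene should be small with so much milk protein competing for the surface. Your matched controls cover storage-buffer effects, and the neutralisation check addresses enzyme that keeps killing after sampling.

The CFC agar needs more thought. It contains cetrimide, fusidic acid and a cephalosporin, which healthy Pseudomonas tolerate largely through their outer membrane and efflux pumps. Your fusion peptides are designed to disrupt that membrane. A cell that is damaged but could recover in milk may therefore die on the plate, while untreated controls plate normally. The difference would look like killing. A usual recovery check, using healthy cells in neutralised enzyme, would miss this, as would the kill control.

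Would that spoil your decision, though? It could only keep a weak candidate in for another round. Cells that recover in milk will reappear in your two weeks of counts, and anything that passes still faces pilot cartons, so direct CFC plating is adequate.

The lasting mistake would be dropping a useful enzyme. That can happen when a screen uses one convenient buffer and the enzyme is meant to work somewhere else, because killing can depend strongly on buffer, pH, salts and temperature. Here the project is refrigerated milk, and you are testing in whole milk at 4°C, against your own spoilage isolates, up to the highest dose you can afford. An enzyme that fails throughout three milk lots might still kill in warm, dilute buffer, but that would not earn it a place in this project.

Pour the plates and run it as planned, recording any failures as ineffective in chilled milk at these doses.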